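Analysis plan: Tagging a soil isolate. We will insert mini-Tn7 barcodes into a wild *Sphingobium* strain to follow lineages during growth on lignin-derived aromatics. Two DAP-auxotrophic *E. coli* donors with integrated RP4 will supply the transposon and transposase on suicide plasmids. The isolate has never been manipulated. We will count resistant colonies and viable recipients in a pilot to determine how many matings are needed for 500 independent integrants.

The pilot will include a fourth, DAP-dependent strain carrying the helper pEVS104. In related Alphaproteobacteria, the two donors alone can give erratic yields or none, despite encoding RP4. Because the benefit is unconfirmed in this isolate, we will also run matings without helper. Frequency will equal resistant CFU divided by recipient CFU, and required recipients will equal 500 divided by frequency. If yields remain inadequate, we will pre-express tnsABCD from a replicating pBBR1 plasmid, deliver the transposon and cure the plasmid. Evidence for that fallback covers only *Rhodobacter*.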